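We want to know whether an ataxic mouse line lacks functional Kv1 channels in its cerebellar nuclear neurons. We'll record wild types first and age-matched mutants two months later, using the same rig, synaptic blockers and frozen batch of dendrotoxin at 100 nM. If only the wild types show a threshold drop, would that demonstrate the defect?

Your groups also differ in how long a prepared material has been held, and molecular changes can accumulate even at low temperature. Muscle researchers meet this when troponin, left overnight in cold heart tissue, ends up carrying unexpected phosphate, probably added by resident kinases.

Your mutants get the older toxin, so lost potency would imitate missing channels. There is limited, unexplained evidence that dendrotoxin weakens within weeks even when frozen correctly.

Interleave the genotypes, so that wild types provide a running positive control. Otherwise, repeat any mutant null obtained beyond about four weeks with newly dissolved toxin. In both groups, return each cell to its pre-toxin interspike voltage before measuring, because the whole effect may be just 1.5 to 4 mV.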